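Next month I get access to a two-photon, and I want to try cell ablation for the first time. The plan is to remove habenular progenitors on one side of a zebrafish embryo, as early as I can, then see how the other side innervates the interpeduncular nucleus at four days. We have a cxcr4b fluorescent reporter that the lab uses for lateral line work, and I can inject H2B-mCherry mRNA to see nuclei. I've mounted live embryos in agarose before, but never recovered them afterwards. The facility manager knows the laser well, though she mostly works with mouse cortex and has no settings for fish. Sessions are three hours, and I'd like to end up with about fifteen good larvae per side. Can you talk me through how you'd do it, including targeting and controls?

I'd ablate at about 36 hpf, when cxcr4b is robust in both habenulae. Around 28 hpf, the obvious paired clusters are mainly pineal neurons, and habenular signal is at most a few cells on the left. First check when your reporter labels the habenulae by following a few embryos from 28 to 48 hpf, and go earlier only if both are distinct from the pineal.

- Inject about 100 pg H2B-mCherry mRNA and add 0.003% PTU from 22 hpf. Mount dorsal up in 1% low-melt agarose with 0.016% tricaine.
- Target reporter-positive nuclei anterolateral and slightly ventral to the pineal. Spare the leftward-migrating parapineal, whose loss alters left habenular identity.
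- Start at 800 nm and 50 mW at the sample, scanning a 3 µm region for 0.2 seconds. Increase until nuclei fragment, backing off if bubbles persist. Image mCherry near 1040 nm.
- Free embryos under medium with forceps, tail first, and raise them individually. Reimage the next morning to exclude bleaching or replacement, and repeat if needed.
- Include mounted shams and equivalent lesions in neighbouring tissue, all in PTU.
- At four days, fix, label the surviving habenula with DiI, and score dorsal versus ventral interpeduncular innervation against the same side in controls.

Spend session one calibrating, then allow five or six sessions of eight to ten ablations, mixing sides. Aim for 25 per side to keep fifteen. If the reporter proves unhelpful, ablate by nuclear anatomy at 48 hpf, accepting that you'll also remove neurons.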